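A microbiologist adding catalase to honey naturally assumes that any antibacterial activity lost was due to peroxide, which this enzyme destroys. However, catalase can also weaken the action of methylglyoxal, another antibacterial ingredient, by an unsettled mechanism. Peroxide gets too much credit unless methylglyoxal alone is also tested with catalase.

Subtraction isolates a component only when the treatment spares everything else that affects the result.

Exercise.

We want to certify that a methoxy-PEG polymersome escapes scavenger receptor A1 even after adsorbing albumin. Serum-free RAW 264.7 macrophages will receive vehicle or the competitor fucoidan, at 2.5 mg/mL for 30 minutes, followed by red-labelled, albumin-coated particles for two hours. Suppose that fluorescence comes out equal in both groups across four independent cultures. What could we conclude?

Solution. The certificate would rest on a single subtraction, and a difference of zero can mean either no action or two actions that cancel.

Fucoidan stands where catalase did, receptor uptake where peroxide did, and protein-independent uptake where methylglyoxal did. The direction differs, and honey could not have predicted it: in this system, saturating fucoidan increases uptake of bare polymersomes with methoxy, hydroxyl or phosphate surfaces. Nobody knows why. The receptor may thus get too little credit, and a recognised particle could pass as invisible.

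We could conclude only that fucoidan had no net effect. Because its enhancement can mask blockade, repeat the assay with bare particles alongside, with and without fucoidan, on washed cells without serum. Calculate background-corrected fucoidan-to-vehicle ratios for both particle types in each culture. If bare uptake climbs while coated uptake holds level, withhold certification until knockdown or a blocking antibody has tested the receptor.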